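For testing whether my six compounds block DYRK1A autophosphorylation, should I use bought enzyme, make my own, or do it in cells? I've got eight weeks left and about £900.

I'd use cells, provided you already have tissue culture running. Bought and ordinary bacterial DYRK1A are already autophosphorylated, and the Tyr321 and Ser97 reactions occur mainly during folding.

1. Order a phosphosite antibody now, allowing about £400, and borrow tagged wild-type and kinase-dead K188R plasmids.
2. Spend two weeks confirming in HEK293 cells that only wild type gives a signal.
3. Add compounds at 1 and 10 µM about four hours after transfection, before protein accumulates, with DMSO and harmine controls. Harvest the next day.
4. Blot for phosphosite and tag, compare ratios across three repeats, and watch for toxicity or protein loss.

A negative could reflect poor permeability. If that matters, or you lack tissue culture, use a small cell-free translation kit with compounds present from the start. For Ser97, you could instead make the activation-loop phosphomimetic Y319E in E. coli at 6 °C, which holds the reaction back until you warm it with ATP, but cloning and purification would stretch your time and budget.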